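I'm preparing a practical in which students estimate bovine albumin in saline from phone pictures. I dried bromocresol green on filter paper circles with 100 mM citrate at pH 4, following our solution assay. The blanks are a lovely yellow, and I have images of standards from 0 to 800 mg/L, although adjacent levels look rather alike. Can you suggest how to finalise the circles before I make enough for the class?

Remake them with 2.5 mM dye in 10 mM citrate at pH 5. On paper, going one unit above the solution recipe can double or triple the slope, even though the blank looks less yellow. Your strong buffer may also flatten or bend the curve. These gains aren't widely established, so compare pH 4, 5 and 6 in triplicate on one day, measuring red intensity after 15 minutes. Choose the steepest calibration that stays straight across your working range, then try 25 and 50 mM citrate to see whether extra buffer costs you signal.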